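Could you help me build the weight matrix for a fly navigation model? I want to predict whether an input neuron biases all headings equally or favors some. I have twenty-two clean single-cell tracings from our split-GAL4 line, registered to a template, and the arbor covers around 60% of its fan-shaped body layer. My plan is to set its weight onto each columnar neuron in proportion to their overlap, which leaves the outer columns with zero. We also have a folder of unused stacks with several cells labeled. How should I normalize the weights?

Settle those zeros before you normalize, because they largely decide your prediction. All twenty-two cells share one driver, and a split-GAL4 line can apparently truncate the neurons it labels. Clean, repeated tracings cannot exclude that. If this cell normally spans the layer, your matrix would omit about 40% of its width and could turn a uniform input into a directional one.

1. In each brain, divide arbor width by layer width and locate the edges against the neuropil stain. Endpoints that wander across anatomical boundaries raise suspicion, but steady ones do not clear the line.
2. Open the unused stacks. Measure any known cell types you can distinguish and compare them with the same types in other lines. If several are short only in yours, the line is implicated.
3. Find your neuron independently, which is the most important step. Use an electron microscopy reconstruction from another genotype, or another driver, preferably sharing neither hemidriver, with the same reporter and protocol. Match it by soma, tract and other arbors, leaving width out of the search.
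4. Keep the partial arbor if that source reproduces it. If the same cell spans the layer there, calculate overlaps from the full arbor.
5. If you cannot confirm either shape, build both matrices. Set each weight to the overlap times one shared scale factor, since forcing equal totals would hide the potentially missing input. Run both, and treat a heading preference found only with the partial arbor as unresolved.
6. Report twenty-two cells from one line, plus any independent source. Label unconfirmed coverage as specific to the line and possibly an underestimate.

Your neuron may really be partial. The evidence for truncation is qualitative and limited to one line, and neither its frequency nor its usual size is known, so there is no standard correction to apply.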